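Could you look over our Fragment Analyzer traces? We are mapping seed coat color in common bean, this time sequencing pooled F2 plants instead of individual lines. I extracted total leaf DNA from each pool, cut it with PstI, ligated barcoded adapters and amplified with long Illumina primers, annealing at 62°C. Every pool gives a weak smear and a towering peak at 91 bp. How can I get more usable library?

That peak resembles primer dimer but probably comes from primers partially matching mitochondrial DNA. Cleanup alone leaves it competing during PCR.

Suspend frozen, ground young leaf in 100 mM Tris-HCl (pH 8), 50 mM NaCl, 0.5% Triton X-100 and 1% beta-mercaptoethanol to lyse organelles. Spin at 200 g for 10 minutes and extract only the nuclear pellet. Run about 24 cycles of 95°C and 72°C, 20 seconds each, provided your primers anneal at 72°C.

The mechanism is inferred, so check that the peak shrinks before gel-selecting 200 to 500 bp.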